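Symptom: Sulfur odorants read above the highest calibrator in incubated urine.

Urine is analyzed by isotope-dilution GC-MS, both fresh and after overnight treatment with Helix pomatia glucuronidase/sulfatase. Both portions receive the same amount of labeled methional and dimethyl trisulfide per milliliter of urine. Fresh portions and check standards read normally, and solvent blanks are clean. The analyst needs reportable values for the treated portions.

Remedy: The treated portions are probably underspiked. This preparation can raise odorants tenfold or more even when they lack a conjugation site. Repeat with a separate mixture, added after incubation, using spike = untreated concentration × urine volume × expected increase. Start near tenfold for methional and fifteenfold for dimethyl trisulfide. These estimates are provisional, so try several individual urines and adjust toward equal analyte and standard, staying between 1:5 and 5:1. Let the measured increase set each spike, whatever the functional groups suggest.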